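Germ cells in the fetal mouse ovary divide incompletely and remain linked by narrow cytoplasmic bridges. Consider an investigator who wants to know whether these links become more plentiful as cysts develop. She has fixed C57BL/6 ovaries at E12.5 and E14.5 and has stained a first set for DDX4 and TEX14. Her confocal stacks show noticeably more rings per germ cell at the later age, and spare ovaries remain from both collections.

She should stain the spare ovaries for RacGAP as well. Bridges acquire TEX14 gradually, so it marks roughly half at E12.5 and some 90% at E14.5. Requiring it can nearly double the apparent count while connectivity stays constant.

With TEX14 hidden, count RacGAP rings joining two germ cells, and divide by germ-cell number to obtain abundance. Then record the fraction bearing any TEX14, including patches, as maturity. Measure that fraction at each age, since the expected values are approximate. Only a rise in the RacGAP count per cell supports increased connectivity.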